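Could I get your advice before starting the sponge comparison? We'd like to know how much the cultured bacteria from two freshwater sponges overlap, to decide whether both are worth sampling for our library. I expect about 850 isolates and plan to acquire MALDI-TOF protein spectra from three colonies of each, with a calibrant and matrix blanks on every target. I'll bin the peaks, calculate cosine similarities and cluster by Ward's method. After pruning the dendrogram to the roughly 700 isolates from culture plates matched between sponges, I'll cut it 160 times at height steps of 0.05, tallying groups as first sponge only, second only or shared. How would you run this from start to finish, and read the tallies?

A colony keeps changing until it is extracted. As nutrients run out it may sporulate, replacing its ribosomal protein pattern with spore proteins, so identical organisms harvested at different ages could separate. This would distort overlap mainly if the sponges' isolates were handled differently. Fresh subcultures on a common medium should keep the effect small, and once cells are acid-treated and dried in matrix, waiting matters little.

Binning, distance and linkage choices could also move isolates between groups. To change the sampling decision, however, they would have to turn many sponge-specific groups into shared ones. Near-identical spectra tend to stay together under any sensible method, so changes should mostly affect borderline groups and deep branches. One rerun with different bins and average linkage, compared at similar group counts, is sufficient.

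The plan can proceed. Spot young colonies with both sponges intermixed on each target, calibrate, and discard weak spectra and matrix peaks. Retain peaks over roughly 3–15 kDa found in at least two of three colonies, then cluster, prune and plot all three tallies against height. The lowest cuts split even equivalent isolates, while the highest force sharing. Ward heights have no fixed taxonomic meaning, so anchor the useful range where repeat cultures stay together, supported by 16S sequences from some representatives.

If each sponge retains many exclusive groups across that range, sample both. If shared groups dominate, the second adds little. Give exclusive singletons less weight, and read the result as cultured overlap between these two specimens.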